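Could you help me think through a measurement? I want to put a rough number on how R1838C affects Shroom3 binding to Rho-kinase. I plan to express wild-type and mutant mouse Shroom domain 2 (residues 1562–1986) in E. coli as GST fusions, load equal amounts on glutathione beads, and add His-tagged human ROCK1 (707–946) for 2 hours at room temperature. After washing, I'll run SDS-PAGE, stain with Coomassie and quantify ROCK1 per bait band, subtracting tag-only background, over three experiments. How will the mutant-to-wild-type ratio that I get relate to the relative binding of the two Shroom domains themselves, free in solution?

A pull-down measures the ROCK1 that binds immobilised bait and survives washing. GST dimerises, which could strengthen retention of dimeric ROCK1, but both baits carry the same tag, and your subtraction removes binding to GST itself. The tag may soften a difference, but is very unlikely to invent one.

Your ratio should therefore be a fair rough guide to the domains' relative binding, with a value well below one indicating a real defect in R1838C. Keep ROCK1 below saturation, wash identically and stay within Coomassie's linear range. Report it as relative ROCK1 retained, since it is not a ratio of dissociation constants, and treat a background-level mutant signal as below detection.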